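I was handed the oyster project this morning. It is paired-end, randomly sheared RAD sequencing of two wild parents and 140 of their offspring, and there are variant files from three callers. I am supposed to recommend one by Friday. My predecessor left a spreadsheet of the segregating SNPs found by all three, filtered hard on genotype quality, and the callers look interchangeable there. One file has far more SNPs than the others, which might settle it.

Extra SNPs appear when a caller mistakes miscalled bases for heterozygosity at invariant positions. Strict quality filtering can leave tens of times more of these in one caller, and that spreadsheet omits them. That ratio is poorly established, so I'll measure ours. I'll classify every site by heterozygote fraction: under 0.2 is AA×AA, over 0.8 is AA×aa, and the remainder is AA×Aa, or Aa×Aa if minor allele frequency exceeds 0.37. Then I'll tally impossible genotypes per class, especially minor-allele calls in AA×AA, comparing callers at equal numbers of calls in the two segregating classes.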